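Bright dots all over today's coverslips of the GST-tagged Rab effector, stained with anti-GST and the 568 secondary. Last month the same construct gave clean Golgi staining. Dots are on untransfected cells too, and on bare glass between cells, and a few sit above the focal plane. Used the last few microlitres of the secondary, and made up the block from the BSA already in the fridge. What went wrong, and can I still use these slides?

It's most likely aggregated secondary from the bottom of the tube. Dots on bare glass and above the cells point to debris from a reagent, so your construct is probably fine.

- For the secondary, use a fresh aliquot, spin it for 10 minutes at top speed in a cold microfuge, and pipette from the top. Dilute around 1:500 to 1:1000.
- Precipitate or microbes in the BSA come next, especially if it was a stored solution. Make fresh 3% BSA and pass it through a 0.22 µm filter. Tiny DAPI-positive rods or cocci would suggest contamination.
- Aggregated anti-GST is less likely, and the same spin deals with it.

Just replace the secondary and block together, and include a coverslip without primary. If that one is clean but the full stain is still dotty, replace the anti-GST. To test the old block, compare it with fresh on two bare coverslips using the new secondary.

The slides are usable for a qualitative look if the Golgi is clearly visible, ideally in single confocal sections. Don't use them for counting puncta, intensity or colocalisation, since the dots could pass for vesicles. Three 10 minute washes in PBS with 0.1% Tween 20 may help unmounted coverslips, but aggregates tend to stay put, so stain spares or repeat for figures.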